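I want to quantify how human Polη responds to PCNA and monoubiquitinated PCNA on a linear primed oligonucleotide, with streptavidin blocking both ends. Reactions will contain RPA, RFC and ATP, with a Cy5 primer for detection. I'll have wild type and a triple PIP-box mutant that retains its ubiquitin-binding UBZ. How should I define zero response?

A nonbinding mutant looks like a natural zero, but its former partner will still be parked on the substrate. Anything parked there may slow an enzyme that cannot engage it. Your end blocks retain the clamp, so the mutant's clamp lanes could lie below true zero and exaggerate wild-type stimulation.

On RPA-coated circles, both clamps inhibit the triple mutant, probably by limiting access to the primer end, and the UBZ cannot stimulate without at least one PIP box. On your linear DNA this remains a suspicion.

Define zero separately for each protein, using its own no-clamp reaction at a clearly measurable, unsaturated level. Divide the fraction extended with each clamp by that value, and confirm loading through wild-type stimulation. If the mutant's ratios fall below one, omit RFC, which should remove a loading-dependent decrease. Don't reject it for those ratios if its basal activity is normal.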